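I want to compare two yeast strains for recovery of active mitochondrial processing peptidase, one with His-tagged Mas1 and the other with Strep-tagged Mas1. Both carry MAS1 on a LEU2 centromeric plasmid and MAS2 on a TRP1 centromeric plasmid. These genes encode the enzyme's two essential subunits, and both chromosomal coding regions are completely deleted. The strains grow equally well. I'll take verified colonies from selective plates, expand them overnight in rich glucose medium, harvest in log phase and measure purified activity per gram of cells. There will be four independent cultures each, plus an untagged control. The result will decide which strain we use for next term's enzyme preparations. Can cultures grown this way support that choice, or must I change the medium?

The concern with rich medium is that it removes selection for LEU2 and TRP1. If one tag gives better recovery, that strain should yield more activity per gram. The same result could arise without any tag advantage if the other culture filled with cells that had lost a plasmid, so the question is whether such cells can accumulate.

Centromeric plasmids are typically lost in the order of one percent of divisions. Here, however, each carries the only copy of an essential gene. A cell that loses either can divide only briefly on inherited enzyme before it stops. Such cells should remain a small fraction of the harvest, because selection for both plasmids continues in any medium.

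That selection could be escaped if a chromosomal copy were restored, which might also replace tagged Mas1 with untagged protein. With both coding regions completely deleted, there is no untagged sequence to recover, and rare integrants would have little opportunity to overtake a verified colony overnight. Plasmid copy number could vary, but independent cultures sample that variation, and any consistent strain difference is part of the yield being compared.

Glucose represses mitochondrial development and could affect absolute yield. However, the peptidase is still needed during fermentation, and both strains grow equally well and are harvested in log phase, so neither should be more derepressed than the other. Finally, either tag might affect enzyme activity or resin binding, but those effects properly belong in a comparison of recovered activity. The untagged control reveals background recovery, and four cultures each show whether a difference exceeds preparation scatter.

Cultures grown this way can therefore support the choice of strain. The comparison should go ahead as planned in rich glucose medium.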